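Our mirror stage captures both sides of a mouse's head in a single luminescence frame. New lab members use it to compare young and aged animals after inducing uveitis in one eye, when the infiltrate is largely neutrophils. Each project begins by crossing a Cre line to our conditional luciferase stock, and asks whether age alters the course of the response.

1. Set up the cross with LysM-Cre. Although S100A8-Cre targets neutrophils more narrowly, it can leave a badly inflamed eye looking like its partner in life.
2. Divide the flux difference between the eyes by scalp fur flux in each frame. Mirrors also collect the bright tissue background, which drifts from day to day.
3. Before aging a cohort, check in live mice that this value exceeds baseline and sham readings and matches the cytometry time course. The line recommendation has modest support, and glowing dissected eyes do not prove that live imaging works.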